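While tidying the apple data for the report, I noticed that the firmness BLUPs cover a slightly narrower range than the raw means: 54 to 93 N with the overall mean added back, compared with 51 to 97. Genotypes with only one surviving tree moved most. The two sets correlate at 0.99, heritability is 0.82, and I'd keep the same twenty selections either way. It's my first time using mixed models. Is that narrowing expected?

Yes, that narrowing is expected, and it shows the model is doing its job. It's called shrinkage. The highest and lowest raw means tend to owe a little to luck, so a BLUP pulls each genotype towards the overall mean according to how much evidence supports it.

Genotypes with one surviving tree move most because a single tree is weaker evidence than several. The amount looks right too: your range has gone from 46 N to 39 N, so you've kept about 85% of the spread, much as you'd expect with a heritability of 0.82. The two figures needn't match exactly, because replication differs among genotypes.

With a correlation of 0.99 and the same twenty selections either way, you can go ahead with the report. Present the BLUPs with the number of trees beside each, and their standard errors if you have them, so readers can see which estimates are less certain. For the methods, you could write: "Firmness values are best linear unbiased predictions from a mixed model with genotype as a random effect, with the overall mean added. Estimates are shrunk towards the mean, more strongly for genotypes with fewer trees."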